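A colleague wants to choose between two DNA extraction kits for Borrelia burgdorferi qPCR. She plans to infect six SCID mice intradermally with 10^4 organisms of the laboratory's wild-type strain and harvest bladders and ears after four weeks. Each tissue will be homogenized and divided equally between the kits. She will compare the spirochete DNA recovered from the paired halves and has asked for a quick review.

Most people would reach for the standard inoculum, and here that is right. An extra, tenfold lower dose earns its place when a mutant is being compared with its parent in SCID mice, because there are anecdotal signs that 10^4 organisms can let a defective strain look normal. She has one strain, and her comparison is between halves of the same homogenate. The inoculum only has to supply dependably infected tissue, and no conclusion about a gene rests on it. Approve the plan at 10^4 and analyze the yields as pairs.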